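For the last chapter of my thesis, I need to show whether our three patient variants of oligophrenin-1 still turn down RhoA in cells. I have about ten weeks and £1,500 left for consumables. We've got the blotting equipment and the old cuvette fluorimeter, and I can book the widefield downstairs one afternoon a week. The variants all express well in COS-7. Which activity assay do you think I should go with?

I'd use a Rhotekin-RBD pull-down, since it uses your blotting setup and one commercial kit should fit your budget.

Compare vector, wild type, an arginine-finger mutant and your three variants in at least three independent experiments. Cotransfect tagged wild-type RhoA so untransfected cells don't mask the effect. Serum-starve, stimulate with serum for three minutes, and use about 500 µg of fresh, cold lysate. Normalise to total tagged RhoA and check oligophrenin-1 levels.

Spend the first fortnight establishing that wild type lowers the signal. Full-length oligophrenin-1 is autoinhibited, so include the isolated GAP domain as a positive control.

If there's no clear difference by week three, try a RhoA FRET sensor in attached cells on the widefield. Trypsinising can switch some GTPase sensors off and hide GAP effects, so only use the cuvette fluorimeter if your sensor still reads well above its inactive mutant in suspension. Meanwhile, use the widefield afternoons to score phalloidin-stained stress fibres as cheap supporting evidence.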